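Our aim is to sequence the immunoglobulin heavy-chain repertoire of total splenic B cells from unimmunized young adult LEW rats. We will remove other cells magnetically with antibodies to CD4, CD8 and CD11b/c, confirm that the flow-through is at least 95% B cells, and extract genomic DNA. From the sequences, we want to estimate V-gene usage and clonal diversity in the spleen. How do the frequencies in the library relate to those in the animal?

The library can only represent cells that pass through the column. Let m be the fraction of marginal zone (MZ) cells among the starting MZ and follicular B cells. Define each subset's recovery as

r = absolute number in the output / absolute number in the input.

The MZ share after separation is then

m′ = m × r(MZ) / [m × r(MZ) + (1 − m) × r(follicular)].

If a V gene has frequency a in MZ cells and b in follicular cells, its combined frequency changes from ma + (1 − m)b to m′a + (1 − m′)b. The bias is (m′ − m)(a − b). Equal recoveries therefore preserve usage, whereas unequal recoveries distort any feature that differs between the subsets. Purity appears nowhere in this expression, so 95% B cells offers no protection.

The cocktail gives reason to expect unequal recovery. Surface CD4 is present on most LEW MZ B cells, and almost half are as bright as CD4 T cells, while follicular cells are unstained. Capture on the column is inferred from that staining, so measure it. For illustration, if m were 0.20 and MZ recovery were half of follicular recovery, m′ would be about 0.11. Deeper sequencing cannot restore the discarded cells.

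The procedure follows from this.

1. Stain unseparated splenocytes for CD4, CD45RA, HIS57 and TCR, with an isotype control. Exclude doublets and inspect CD4 on CD45RA-positive, HIS57-positive cells.

2. Leave CD4 out of the cocktail. Try CD3 or TCR for T-cell removal first, keeping CD11b/c for myeloid cells.

3. Count the input and output, and stain both for MZ cells (IgM-high, IgD-low) and follicular cells (IgD-high). Multiply each subset's fraction by the total count.

4. Calculate both recoveries. An MZ value well below the follicular value signals selective loss.

Make the libraries from a preparation in which the two recoveries are similar.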